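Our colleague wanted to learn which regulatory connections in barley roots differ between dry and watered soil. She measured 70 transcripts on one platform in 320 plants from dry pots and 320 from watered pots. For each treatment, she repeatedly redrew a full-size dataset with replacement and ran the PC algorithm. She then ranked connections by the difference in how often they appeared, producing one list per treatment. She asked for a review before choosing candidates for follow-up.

The thing to check in such a comparison is whether one network had many more observations behind it. When it does, weak edges present in both conditions are detected mainly in the bigger dataset and pose as differences. Resampling then depends on the question. Edges unique to the bigger group are sought with full-size bootstraps of both, while edges unique to the smaller are sought with the bigger group subsampled to match.

Here each treatment has 320 plants, so neither gains detection power from its size. There is nothing to match, and drawing 320 from 320 without replacement would return the same data every time. Her analysis should go ahead as it stands. With f denoting the share of bootstrap graphs containing an edge, f(dry) − f(watered) ranks the dry-only candidates, and the reverse ranks the watered-only ones.

As always, these scores order the candidates and are not significance tests. She can set a cutoff by simulating plausible network pairs with 320 plants each and maximizing F1, then follow up the edges above it.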